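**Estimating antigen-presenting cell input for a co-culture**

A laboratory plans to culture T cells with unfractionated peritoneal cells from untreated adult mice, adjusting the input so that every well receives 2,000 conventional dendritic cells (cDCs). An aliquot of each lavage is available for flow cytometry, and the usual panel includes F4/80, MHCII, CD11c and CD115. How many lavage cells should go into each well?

The dose depends on the cDC frequency, and thus on how cells bearing both CD115 and CD11c are assigned. Within the F4/80-low MHCII+ gate, these are a mixture of monocyte-derived macrophages and apparent cDCs. Calling them all macrophages underestimates cDC frequency, so the wells receive too many cells. Neither CD64 nor CD206 resolves the mixture.

Surface-stain the aliquot cold, then fix, permeabilize and stain for RELMα. Set positivity with an identically processed fluorescence-minus-one control. Among live CD45+ lineage-negative singlets, exclude F4/80-high cells and monocytes, and select F4/80-low MHCII+ cells. Let C be the CD115− CD11c+ count, D the double-positive count, and p the RELMα+ fraction of D. The RELMα+ cells count as macrophages and the rest as cDCs. With N total live cells analyzed:

cDC frequency f = [C + (1 − p)D] / N

Plate 2,000/f live cells from the unfixed remainder, measuring p for every donor. The dose remains an estimate, because the cDC assignment rests on limited population-level evidence, which testing Flt3L dependence can help confirm.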